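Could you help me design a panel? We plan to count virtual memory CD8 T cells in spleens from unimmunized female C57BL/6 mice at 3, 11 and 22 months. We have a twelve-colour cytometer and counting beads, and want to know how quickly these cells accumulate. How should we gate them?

Any gate will have to mean the same thing at three ages. Markers that identify a cell in one condition can admit others when conditions change. The antibody CC1, for example, identifies the nerve-insulating cells of healthy spinal cord, but can also label neurons after injury.

Your standard option, CD44hi CD122hi CD49dlo, can include many Ly49+ regulatory CD8 cells. These peak around 10–12 months and then decline, while virtual memory cells keep accumulating, so you would exaggerate the gain by middle age.

Give anti-Ly49C/F/I/H (clone 14B11) its own channel. Draw the standard gate on live CD3+ CD8β+ singlets, then split it, counting only Ly49− cells as virtual memory. Labs' results are mixed, so check the Ly49+ share in every mouse, and report both fractions per spleen.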